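At a glance, I'd take a higher phosphorylated-to-total GSK3β ratio on a blot to mean more phosphorylated enzyme. I could be wrong. The drug CHIR99021 can reduce the total, nobody knows how, and that alone lifts the ratio. Each band needs judging against an independent loading control.

My reading on liver scans makes a related point. Iron estimates use muscle as a brightness standard, yet on a steady scanner liver alone can be more precise, possibly because muscle gives a faint, variable signal under fast pulsing. In both cases, the supposed constant contributes changes of its own.

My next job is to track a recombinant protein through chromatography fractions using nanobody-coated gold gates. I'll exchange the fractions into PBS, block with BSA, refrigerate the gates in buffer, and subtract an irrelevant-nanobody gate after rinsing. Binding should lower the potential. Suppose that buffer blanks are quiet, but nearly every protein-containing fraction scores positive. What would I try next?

I also have a supposed constant, and anything that disturbs it gets credited to my target. The control gate is my total GSK3β, and the fractions are my drug. If it rises, the difference goes negative, and I'd blame a perfectly good column for smearing the product. I can't just abandon it as one might abandon muscle, since unrelated proteins may move the sensor too.

BSA doesn't guarantee an inert nanobody gate. Proteins can shift its potential without staying attached, for reasons unknown, and quiet blanks wouldn't warn me. So I'll first plot the gates separately. If the control climbs, all gates go into 10 nM lysozyme in 1× PBS, overnight at 4 °C. After rinsing and new baselines, I'll test both kinds with target-free extract and purified target. I'll rerun the fractions once only the sensor responds, and only to target.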